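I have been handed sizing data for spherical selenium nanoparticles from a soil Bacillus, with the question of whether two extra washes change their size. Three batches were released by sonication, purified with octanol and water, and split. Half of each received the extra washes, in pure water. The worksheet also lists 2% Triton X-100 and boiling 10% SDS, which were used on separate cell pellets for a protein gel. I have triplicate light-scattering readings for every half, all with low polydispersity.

Bacterial selenium particles carry a lipid-rich cap, and their diameter does not reveal how much of it remains. That becomes a problem when detergent reaches them. Triton at 2% takes off less cap than boiling 10% SDS, yet it can cause more clumping. SDS is no guarantee either, since size may hold steady or climb as cap is lost, even within one strain, for unknown reasons. Findings are mixed between labs, so after either detergent I would check my own material, assaying lipid, protein and carbohydrate separately from aggregation.

Did either detergent reach these particles? According to the worksheet, both went onto separate pellets for the gel. The extra washes were only water, so detergent cannot explain any difference between the halves. The question is just about size, and the ordinary comparison will answer it.

I will average the triplicates, subtract each control diameter from its washed partner, and report the mean of the three differences with a confidence interval. Polydispersity is low, so I can use the diameters as they stand.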